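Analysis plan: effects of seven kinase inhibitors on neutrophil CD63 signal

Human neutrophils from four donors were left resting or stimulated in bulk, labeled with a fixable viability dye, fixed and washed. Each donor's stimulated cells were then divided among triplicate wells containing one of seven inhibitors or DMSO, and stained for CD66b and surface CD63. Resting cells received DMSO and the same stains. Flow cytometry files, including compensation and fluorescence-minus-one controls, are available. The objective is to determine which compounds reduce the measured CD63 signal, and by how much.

**Rationale.** When inhibitors act on living neutrophils, CD63 can understate a block in granule release to a degree that varies with the pathway, and resting CD63 can shift. Ranking release then requires a cargo assay and an unstimulated sample for every treatment. In this design, the cells were fixed before meeting any compound. Vesicle traffic had already ended, so the compounds could alter neither secretion nor resting traffic. Any difference concerns detection, and CD63 will be analyzed against shared controls in the ordinary way.

**Steps.**

1. Compensation will be applied, and acquisition periods with unstable flow will be removed.
2. Single CD66b-positive cells that were viable at fixation will be selected, using the same gates for all of a donor's wells.
3. Median CD63 intensity will be the primary outcome. Percent positive, gated using the fluorescence-minus-one control, will be secondary.
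4. Triplicates will be averaged within each donor. A donor will be included only if the stimulated and resting DMSO samples are clearly separated.
5. Percent signal reduction will be calculated per donor as 100 × (stimulated DMSO − stimulated compound) / (stimulated DMSO − resting DMSO). That donor's single resting value will serve for all seven compounds.
6. Compounds will be ordered by mean reduction, with individual donor values and 95 percent confidence intervals displayed. The donor is the unit of replication, and differences within experimental variation will be left unranked.
7. Scatter and CD66b intensity will be inspected for any compound that changes the signal, to see whether its effect extends beyond the CD63 channel.

**Reporting.** Reductions will be described as interference with staining or fluorescence detection. Increases will also be reported, since some compounds fluoresce. The existing files are sufficient for the objective, and no supernatant assay or additional resting wells are required.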